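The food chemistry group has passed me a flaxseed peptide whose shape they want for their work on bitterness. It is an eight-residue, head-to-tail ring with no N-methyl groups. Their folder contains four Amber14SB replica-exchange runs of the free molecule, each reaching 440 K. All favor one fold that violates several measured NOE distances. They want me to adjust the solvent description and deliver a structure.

Four matching answers could be four visits to the same trap. Adjacent ψ angles may have to turn together, and 440 K may not get them over that barrier. I will leave the solvent untouched and extend the ladder until those angles cross back and forth. If the fold fades at 300 K, sampling is implicated. I will also try simulated tempering and, separately, Amber96 ψ terms. For the final structure, I will cluster equal frame counts from both force fields and both samplers and take the largest cluster's centroid, since false folds tend not to recur.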